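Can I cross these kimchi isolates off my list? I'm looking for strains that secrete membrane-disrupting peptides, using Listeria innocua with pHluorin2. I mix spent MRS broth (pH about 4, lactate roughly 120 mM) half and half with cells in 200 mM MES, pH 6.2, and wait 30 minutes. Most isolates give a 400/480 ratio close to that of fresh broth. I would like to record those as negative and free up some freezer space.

Keep them for now. Broth with that much acid and lactate can make pHluorin2 go dim and lose both excitation peaks, even in your strong buffer. The leftover signals may happen to divide to a healthy-looking number, or to a convincing false hit.

Redo the assay after raising each supernatant to pH 6.2 with NaOH. Anywhere from 5.5 to 6.5 will do for a first pass. Also add a 440 nm excitation reading, with emission at 520 nm throughout. You want to see a dip, meaning that F440 sits below the average of F400 and F480. Check this especially in those negatives. Without a dip you have no result, so check the pH and try again.

For wells with a dip, take R = F400/F480 and calculate percent intact as 100×(R − Rnisin)/(Rbroth − Rnisin), using sterile broth and 10 µg/mL nisin as references. Follow up anything at or below 50% with fresh supernatant at exactly pH 6.2. Even a sound negative only covers this sensor, dose and growth condition.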